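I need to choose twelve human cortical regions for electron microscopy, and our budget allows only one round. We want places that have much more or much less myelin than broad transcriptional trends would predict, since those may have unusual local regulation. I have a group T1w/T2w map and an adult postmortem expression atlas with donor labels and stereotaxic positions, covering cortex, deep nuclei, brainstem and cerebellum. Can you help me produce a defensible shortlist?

Most people would extract gradients from the cortical samples, regress myelin on them and take the largest residuals. But a region can then look exceptional simply because the gradients were poorly estimated. Expression varies modestly within cortex, and its trends may belong to longer axes that are easier to identify with the other structures present. Learn the gradients from the whole atlas before ranking any cortex.

1. Retain all four divisions and adjust for donor across them jointly. Separate adjustment by division would flatten the informative differences.
2. Set up partial least squares (PLS) with centered expression X predicting standardized (|x|, y, z). Because PLS maximizes covariance with position, distinctive noncortical tissue can help orient it.
3. Tune the component count, probably three, by repeated tenfold cross-validation within 70% of samples. Confirm coordinate prediction in the untouched 30% and in withheld donors.
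4. Train again on the full atlas. Obtain T = XR, with R the rotation matrix, and inspect it for rostral-caudal, dorsal-ventral and medial-lateral trends.
5. Only at this stage, keep the cortical scores. Map them to the surface using distance weights tuned on held-out scores, and parcellate them exactly as you do T1w/T2w.
6. Estimate T1w/T2w = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error. Run spin tests and compare with plain coordinates to see whether expression adds anything.
7. Build the cortex-only version and bootstrap the R² difference before spending your budget. The expected improvement is known from just one atlas and could partly be a sample-size effect.
8. Check the gradients in independent adult data by refitting on common genes and correlating regional scores.
9. Rank observed minus predicted values from the better-supported model. Choose six positive and six negative parcels that remain extreme when each donor is dropped.

Be cautious with sparsely sampled parcels and the cortical poles, and remember that T1w/T2w is an indirect measure of myelin.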